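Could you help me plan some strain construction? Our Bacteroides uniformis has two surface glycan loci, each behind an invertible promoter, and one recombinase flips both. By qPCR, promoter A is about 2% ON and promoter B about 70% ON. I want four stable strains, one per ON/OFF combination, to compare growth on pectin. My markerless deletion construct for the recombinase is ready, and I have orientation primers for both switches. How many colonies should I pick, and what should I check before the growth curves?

Make one confirmed deletant, temporarily give it back the recombinase on a replicating plasmid, and pick your colonies after curing that plasmid.

Deletion freezes whatever orientations a cell already had. Assuming independence, your A-ON/B-OFF frequency is 0.02 × 0.30 = 0.006. A 95% chance of finding it takes n = ln(0.05)/ln(1 − p) independent clones, or about 500, and colonies from one integrant may all be alike. Plasmid-borne recombinase can remove that bias, and curing locks the new states.

1. Confirm one markerless deletant in any orientation.
2. Clone the intact recombinase gene, with a working promoter, into a replicating E. coli–Bacteroides shuttle plasmid. Avoid integrating vectors, since the gene must leave again.
3. Introduce the plasmid and grow under selection.
4. Run orientation PCR beside the deletant and wild type. Continue once both orientations of both promoters are well represented. Otherwise, passage longer or adjust expression.
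5. Passage several independent cultures without antibiotic, plate, and patch for sensitive colonies. Keep passaging if they are scarce.
6. Type both promoters in the cured clones. About 30 suffice for a combination at 10%. The evidence for losing the bias comes from one recombinase in one species, so estimate your own frequencies by qPCR and recalculate.
7. Restreak and save several independent isolates per combination.

Confirm by PCR that the plasmid and intact gene are gone and that each orientation holds after passage. Continued flipping could mean that another recombinase acts there. Sequence the switches, because inverted repeat number can vary and may affect transcription. Measure transcripts from both loci in all four strains, as one locus can influence the other, and check settling before trusting optical density.

If the plasmid will not cure or a combination never appears, install that orientation by allelic exchange.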